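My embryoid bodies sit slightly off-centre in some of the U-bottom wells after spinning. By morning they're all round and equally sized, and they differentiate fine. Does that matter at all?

No, it doesn't matter. The spin only has to bring the cells together, and they then settle and compact overnight. Round, equally sized EBs that differentiate well show that this has worked.

The offset usually comes from the centrifuge geometry. The plate is flat while the force points outward from the rotor's axis, so wells away from the middle get a slight sideways push.

Keep your current settings and don't bother re-spinning or nudging them with a pipette, which is more likely to break up the pellet than improve it. I'd only revisit the spin if you began finding several small aggregates per well or uneven sizes the next morning.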